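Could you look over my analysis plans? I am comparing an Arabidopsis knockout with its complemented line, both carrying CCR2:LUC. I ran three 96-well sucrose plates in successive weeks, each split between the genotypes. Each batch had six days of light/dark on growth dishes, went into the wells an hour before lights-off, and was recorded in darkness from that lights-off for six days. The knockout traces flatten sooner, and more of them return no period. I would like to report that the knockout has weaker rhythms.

Your reading is reasonable, and the standard analysis will serve.

With damping and missing fits in this assay, I check whether loaded plates spent additional light/dark cycles in the cabinet. A few such cycles can weaken rhythms and delay peaks even in normal seedlings, which is especially misleading when one group waits longer. Your seedlings entered the wells an hour before recording in all three weeks. There were no additional cycles, so you need neither a waiting-time pilot nor a new schedule.

Here is how I would proceed.

1. Select the same stretch of every recording, such as hours 24 to 120, so that each trace contributes at least three cycles. Fit individual seedlings by FFT nonlinear least squares with identical settings.

2. Tabulate the percentage with no fit for each genotype on each plate. Those seedlings are part of the phenotype you are describing.

3. Summarize strength by relative amplitude error, or RAE. Add up the fitted RAEs, add 1 for every unfitted seedling, and divide by the total number of seedlings in that group. A higher result means a weaker rhythm.

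4. For seedlings that fit, give the mean period, its standard deviation and the time of the second circadian peak. These show whether precision or timing changes along with strength.

5. Plot the traces of both genotypes on common axes so that readers can see how quickly the oscillations fade.

6. Compare knockout and complemented seedlings within each plate, then summarize the difference and its uncertainty across the three weeks, treating each week as an independent replicate.

If the knockout consistently damps sooner and has the higher RAE, report that it has weaker CCR2:LUC rhythms than the complemented line in constant darkness on sucrose. Put the transfer time in your methods and go ahead with the data you have.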